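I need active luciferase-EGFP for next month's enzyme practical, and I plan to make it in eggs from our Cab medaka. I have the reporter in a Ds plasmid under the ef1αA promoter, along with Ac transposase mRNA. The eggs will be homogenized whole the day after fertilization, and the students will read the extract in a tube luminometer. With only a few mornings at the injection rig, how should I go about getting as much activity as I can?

My habit is to aim for the cytoplasm, as is usual in medaka, and I would keep it if I needed expression in the embryo's own cells. But the whole egg is going into the tube, so I should aim for the yolk. With this plasmid and Ac mRNA, that gives three to four times the activity per unit of total protein in day-old fluorescent eggs. Survival slips only from roughly 80% to 70%. I mustn't substitute a β-actin plasmid, which gains nothing there.

I'll make the mixture to final concentrations of 10 ng/µL plasmid and 100 ng/µL Ac mRNA, deliver 2–4 nL into the yolk at the one-cell stage, and incubate at 28°C. A day later I'll lyse the fluorescent eggs whole.

For the first few clutches, I'll divide the eggs among yolk injection, an equal volume in the cytoplasm, and no injection. I'll subtract the uninjected background and divide each group's total activity by the number injected, so that deaths count. If the yolk leads on that measure, it gets all my remaining mornings.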